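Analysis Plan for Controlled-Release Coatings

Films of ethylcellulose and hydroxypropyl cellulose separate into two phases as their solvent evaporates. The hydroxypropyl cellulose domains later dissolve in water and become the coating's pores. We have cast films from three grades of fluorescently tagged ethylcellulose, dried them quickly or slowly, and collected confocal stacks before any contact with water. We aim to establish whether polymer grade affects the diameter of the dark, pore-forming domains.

The primary outcome will be mean local thickness with enclosed ethylcellulose droplets counted as part of the dark domains. Such droplets can be captured during coarsening, and distance-based sizing mistakes them for domain boundaries, reducing an inscribed diameter by about half when they sit centrally. Better segmentation cannot help, because they are real ethylcellulose. A grade prone to capturing them would wrongly appear finer.

We will screen all films for inclusions, particularly the slowly dried ones. After attenuation correction and segmentation, 3D connectivity will identify bright islands with dark phase on every side. Objects meeting the stack boundary will be assessed visually. Confirmed islands will be filled in a working copy and their volume fraction logged, while composition will come from the unedited mask. Every grade will be reported with and without filling.

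Since this procedure is unproven for these films, we will compare it with hand-drawn spans that disregard droplets, using inclusion-free films to estimate the offset between methods. Labelled manual values will substitute where droplets and boundaries are inseparable. Differences abolished by filling will be attributed to inclusions.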